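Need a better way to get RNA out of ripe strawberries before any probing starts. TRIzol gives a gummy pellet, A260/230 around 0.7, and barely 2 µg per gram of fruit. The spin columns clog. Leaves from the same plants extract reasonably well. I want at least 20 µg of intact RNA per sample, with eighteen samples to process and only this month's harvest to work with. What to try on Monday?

Switch to CTAB extraction with LiCl precipitation. The gummy pellet and clogged columns point to pectin, which comes down with the RNA in TRIzol but mostly stays dissolved in LiCl.

Grind 2 to 3 g of fruit in liquid nitrogen and add it, still frozen, to 15 mL of buffer at 65 °C. Use 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8 and 25 mM EDTA, with 2% fresh β-mercaptoethanol. Incubate for 10 minutes, then extract twice with chloroform:isoamyl alcohol (24:1). Add a quarter volume of 10 M LiCl, leave overnight at 4 °C, and spin cold at 12,000 g for 30 minutes. Wash with 70% ethanol, dissolve and treat with DNase.

Try two spare samples on Monday, looking for sharp rRNA bands and A260/230 near 2. Quantify by Qubit, since contaminants inflate absorbance. If the RNA is clean but short of 20 µg, scale up to 5 g or pool preps. If it is still gummy, use more buffer per gram and repeat the LiCl step. Sigma's Spectrum Plant Total RNA kit is a good fallback, though you would need to pool preps.

Meanwhile, slice and snap-freeze at least 15 g per sample and store it at −80 °C, so the harvest stops being your deadline.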